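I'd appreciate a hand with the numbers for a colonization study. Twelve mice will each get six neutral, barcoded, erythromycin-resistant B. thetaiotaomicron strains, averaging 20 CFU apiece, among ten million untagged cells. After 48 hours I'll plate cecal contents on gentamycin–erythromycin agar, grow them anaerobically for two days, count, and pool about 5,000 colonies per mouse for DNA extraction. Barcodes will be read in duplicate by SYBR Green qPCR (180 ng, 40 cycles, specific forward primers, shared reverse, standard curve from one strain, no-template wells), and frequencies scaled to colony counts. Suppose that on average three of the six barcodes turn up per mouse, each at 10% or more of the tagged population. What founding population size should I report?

Report a founding population of about 3.5 × 10^5 cells per mouse, with a rough 95% interval of 2.4 to 4.8 × 10^5.

The number of founders carrying each barcode is approximately Poisson, which also accommodates the chance variation around your 20 CFU dose. If half the barcodes are absent, exp(−m) = 0.5, so the mean number of founders per barcode, m, is 0.69. Dividing by 20 gives an establishment probability of about 3.5% per cell. Since the tags are neutral, the same probability applies to the ten million untagged cells, giving about 350,000 founders.

This depends on absent barcodes being truly absent, so it is worth asking whether growth on plates or qPCR could have hidden survivors. You expect only about four tagged founders per mouse, and every detected barcode makes up at least 10% of the pool, equivalent to some 500 of your 5,000 colonies. Even a clone at 1% would supply about 50 colonies. Your 180 ng of DNA contains roughly 25 million genomes, so that clone would provide around 250,000 templates for its own specific primer. Differences in colony size or primer efficiency might shift apparent proportions severalfold, but hiding a barcode would take a bias of orders of magnitude. If clones were fading below detection, you would also expect some at intermediate low frequencies, whereas yours are either abundant or absent. The calculation uses only presence and absence, so these distortions do not change it.

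The interval comes from your 72 barcode–mouse observations. With 36 absences, the missing fraction lies roughly between 0.38 and 0.62, assuming similar bottlenecks across mice. That corresponds to an establishment probability of 2.4% to 4.8%, with a best estimate of about one inoculated cell in 29 leaving descendants in the cecum at 48 hours.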